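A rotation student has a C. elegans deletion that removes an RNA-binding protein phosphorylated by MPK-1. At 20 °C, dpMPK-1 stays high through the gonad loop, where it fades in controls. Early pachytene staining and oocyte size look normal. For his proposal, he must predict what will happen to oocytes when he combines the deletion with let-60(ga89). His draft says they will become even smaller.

He should withdraw that prediction and test for suppression as a serious possibility.

**Question 1. Why does the staining fail to support his draft?**

Ras-driven small oocytes are tied to precocious early pachytene activation, and loop activation alone is insufficient. Deleting rskn-1 gives his pattern but suppresses activated Ras and enhances weak mpk-1. A substrate might both relay and restrain signaling, though this is unproven.

**Question 2. Which experiment determines the direction?**

He should build doubles with activated let-60 and with weak mpk-1, then measure oocytes beside wild type and single mutants at 20 and 25 °C. If the deletion enlarges oocytes in both backgrounds, the gene promotes this output. If it shrinks them in both, the gene inhibits it. Reduced HTP-1 phosphorylation and pachytene nuclei beyond the loop would support lower signaling.

**Question 3. Would resemblance to lip-1 mutants settle the matter sooner?**

It would not. Labs report conflicting staining even with lip-1(zh15), so that strain needs its own test of the relevant region and output.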